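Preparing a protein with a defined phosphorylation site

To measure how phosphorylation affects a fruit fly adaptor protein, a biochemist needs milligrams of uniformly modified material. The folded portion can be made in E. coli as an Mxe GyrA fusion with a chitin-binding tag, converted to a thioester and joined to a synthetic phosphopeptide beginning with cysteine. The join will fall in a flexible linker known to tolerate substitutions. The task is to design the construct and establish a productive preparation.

The most consequential choice is the residue immediately before the intein. Published cleavage rankings point toward lysine, arginine or glutamine, but release is only one term in the outcome:

Yield = fusion expressed × fraction intact at harvest × fraction thiolyzed × fraction ligated.

A junction that reacts readily with thiol may also react with water inside the bacterium. At 25–37 °C, the favored residues can lose approaching half their material as a free acid that cannot ligate. Glycine, although poorly ranked, tends to lose no more than about a tenth and gives useful recovery when thiol is plentiful.

1. Place the junction after a native glycine, or introduce one. Never remove a glycine merely to satisfy the rankings. Build a second junction too, because the surrounding residues matter.

2. Express a small culture for about six hours at 25 °C and run a thiol-free gel. Divide the intensities of the free intein and fusion bands by their molecular masses to obtain I and F. The fraction cleaved prematurely is I/(I + F).

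3. If that fraction is large, shift the junction or try 18 °C. Cooling also reduces expression, so judge by intact fusion per liter.

4. Capture the fusion on chitin in thiol-free buffer. Incubate with 200 mM MESNA in strongly buffered HEPES, pH 7.4, at room temperature for at least 12 hours.

5. Examine the resin for remaining fusion, and confirm that the eluted protein is 124 Da heavier than its free acid.

6. Verify that the peptide's cysteine is free, then test ligation with reactants as close to 1 mM as they will dissolve.

7. Assay an unphosphorylated ligation product against the native protein, so that junction changes are not mistaken for effects of the phosphate.

Support for glycine is narrow, and results across laboratories are mixed. Let the small preparation decide whether to scale up, and do not carry the preference over to other inteins or structured junctions.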